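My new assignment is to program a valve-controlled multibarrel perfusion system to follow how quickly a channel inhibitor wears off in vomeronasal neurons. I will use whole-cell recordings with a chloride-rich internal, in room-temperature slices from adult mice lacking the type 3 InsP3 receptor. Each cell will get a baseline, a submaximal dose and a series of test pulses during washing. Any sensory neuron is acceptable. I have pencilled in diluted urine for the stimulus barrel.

I should load that barrel with 10 nM 17β-estradiol 3,17-disulfate (E1050) and record apical neurons at −70 mV. Those that respond give several hundred picoamperes, against about 3 pA for 1:100 urine. With urine, each step of recovery would be a fraction of a picoampere, and averaging successive pulses would blur my time course.

If responders turn up often enough and their currents survive repeated stimulation, I should be able to follow recovery pulse by pulse. I will therefore program a drug-free run first, with vehicle followed by about five steroid pulses, initially 5 s long and 4 min apart. From that I need the hit rate, amplitude, rundown and coefficient of variation (CV).

Without drift, comparing n independent pulses per condition gives a standard error near CV × √(2/n). Single pulses would need a CV below about 0.05 to resolve 20% block.

Cells differ greatly in amplitude, so I will plot 1 − I(t)/I(control) for each neuron. The inhibitor goes on only after the E1050 baseline holds.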